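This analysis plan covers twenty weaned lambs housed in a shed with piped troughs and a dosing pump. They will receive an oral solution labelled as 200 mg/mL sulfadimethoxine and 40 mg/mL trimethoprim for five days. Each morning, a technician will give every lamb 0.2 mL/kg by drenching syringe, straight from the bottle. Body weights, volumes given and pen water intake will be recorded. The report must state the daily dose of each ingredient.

Doses are usually derived from the labelled ratio, which can greatly overstate trimethoprim when a product is mixed into concentrated aqueous stock and pumped to drinkers. Each ingredient then needs its own trough assay. These lambs receive the undiluted solution by mouth, so that route of loss is absent and the label applies.

We will multiply each labelled concentration by the volume given and divide by body weight. A complete drench supplies 40 mg/kg of sulfadimethoxine and 8 mg/kg of trimethoprim. These will be reported as administered doses, and no water assays are needed.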